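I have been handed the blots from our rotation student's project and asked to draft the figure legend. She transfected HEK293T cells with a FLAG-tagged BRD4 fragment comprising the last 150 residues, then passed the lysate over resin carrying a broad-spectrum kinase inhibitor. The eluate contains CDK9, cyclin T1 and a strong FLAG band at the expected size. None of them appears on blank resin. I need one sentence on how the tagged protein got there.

With full-length BRD4, I would hesitate to credit CDK9. Kinase inhibitors can bind bromodomains, and joint enrichment of BRD2, BRD3 and BRD4 would make them putative direct binders pending competition. But this construct is only the C-terminal tail. It contains neither bromodomain, so it offers the ligand no acetyl-lysine pocket, and it retains the motif that recruits CDK9-cyclin T. Both partners are in the eluate, and the blank is clean. I will use the ordinary interpretation and write, "The BRD4 tail copurifies with CDK9-cyclin T1, consistent with indirect capture through the kinase."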